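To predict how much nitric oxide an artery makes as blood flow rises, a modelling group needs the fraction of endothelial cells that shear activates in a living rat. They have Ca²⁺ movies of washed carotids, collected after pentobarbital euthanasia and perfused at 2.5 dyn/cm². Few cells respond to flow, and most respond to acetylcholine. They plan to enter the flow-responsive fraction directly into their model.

Let v be the fraction of healthy, loaded cells, p their natural probability of responding to flow, and s the share of responses surviving euthanasia. Flow then measures F ≈ vps, whereas acetylcholine measures only A ≈ v. Hence F/A ≈ ps, and viability cannot separate p from s.

Pentoject, unlike Euthatal, can push s near zero despite washing, so the model could badly underpredict Ca²⁺-driven nitric oxide production.

Estimate p from rats killed with CO₂, taking s ≈ 1. Because evidence across products is sparse, retain the existing movies only if their exact product matches CO₂ in a direct flow test.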